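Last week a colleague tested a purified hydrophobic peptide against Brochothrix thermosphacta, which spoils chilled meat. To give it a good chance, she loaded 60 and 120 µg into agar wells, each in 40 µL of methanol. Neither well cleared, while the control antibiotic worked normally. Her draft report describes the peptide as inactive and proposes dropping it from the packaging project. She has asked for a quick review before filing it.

The plates support only the statement that these two loadings gave no zone. It is tempting to assume that excess peptide simply saturates the agar and gives a maximal response. However, a hydrophobic peptide can clear a wide zone at a small dose and nothing at a dose tenfold greater. Both of her wells could lie above the active range. This behavior is unexplained and thinly documented, but a few plates will check for it.

She should dilute the same stock to deliver 0.06, 0.6, 6, 60 and 120 µg, always in 40 µL, and include a methanol well. The wells need generous spacing, since an intermediate dose may clear the most agar.

If a dilution inhibits beside blank concentrated wells, the stock is active and the lawn is sensitive. She should then fill in twofold steps and report the smallest effective dose, the optimum and the largest effective dose, keeping the blanks on her graph. If everything stays blank, she can report no detectable activity in this assay over that range.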